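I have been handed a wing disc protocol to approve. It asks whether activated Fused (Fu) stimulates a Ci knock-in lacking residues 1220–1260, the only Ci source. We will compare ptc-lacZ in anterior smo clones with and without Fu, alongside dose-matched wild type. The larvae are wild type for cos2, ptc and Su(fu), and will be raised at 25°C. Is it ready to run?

This puts an incomplete protein into cells missing a pathway member, a combination that can behave unlike either change alone. The deletion removes the Fu site S1230, which brings a known oddity to mind. In cells without Cos2, Fu stimulates intact Ci but fails to stimulate, and often inhibits, variants short of a site cluster, even hyperactive ones. The cause is unknown.

That reversal needs both lost sites and lost Cos2. Our clones lack Smo, which cuts off Hedgehog input, but they keep Cos2. Any response will therefore be measured with that partner in place. I will approve the plan as written, normalise to the border in wild-type discs from the same experiment, and subtract activity without Fu from activity with it.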